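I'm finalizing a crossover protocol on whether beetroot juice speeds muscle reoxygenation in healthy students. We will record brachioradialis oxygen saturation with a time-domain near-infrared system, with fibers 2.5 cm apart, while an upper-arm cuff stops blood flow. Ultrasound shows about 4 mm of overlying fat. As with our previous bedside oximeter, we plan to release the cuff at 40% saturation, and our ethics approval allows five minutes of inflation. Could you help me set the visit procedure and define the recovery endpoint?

These traces arise as tissue consumes the oxygen trapped below the cuff, and an algorithm converts returning light into a saturation for a mixture of muscle, fat and skin. The slope therefore depends on the instrument as well as the arm. A clinical continuous-wave oximeter can fall about 11 percentage points per minute, whereas a setup like yours should fall about 4. Your release rule needs changing before you define recovery.

1. Check the timing. From a baseline near 70%, reaching 40% takes (70 − 40) / 4 = 7.5 minutes, well beyond your approval. Neither deeper sensing nor an oxygen-consumption calculation justifies expecting it sooner.

2. Use one fixed duration at every visit. Estimate the minimum as baseline minus rate times duration. Three minutes gives about 58% if the initial slope persists.

3. Keep the probe over the same muscle and record fat thickness, since even neighboring muscles desaturate differently.

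4. Verify each occlusion by loss of the finger pulse. A gentle decline alone does not indicate a leaking cuff.

5. Fit desaturation over the first minute. Define your endpoint as the slope from release until saturation crosses baseline. Expect about 1 point per second, followed by an overshoot.

6. Pilot the procedure with repeat visits and base your sample size on those recordings. The bedside monitor's recovery slopes could be roughly three times as steep.

7. Before including any old data, record with both devices and plot their difference against their mean throughout the test. Similar baselines can conceal disagreement that no constant offset fixes. Also look for clipping at the monitor's reporting limits.

These planning values rest on limited evidence from very few instruments, so let your pilot overrule them. They do not tell you which device is more accurate.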